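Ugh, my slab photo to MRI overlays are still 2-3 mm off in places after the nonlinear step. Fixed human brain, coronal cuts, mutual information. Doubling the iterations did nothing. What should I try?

My best bet is that the photos are being matched to the wrong MRI depths. Hand cuts are rarely parallel or evenly spaced, and a 3° tilt puts you about 2.5 mm out of plane 50 mm away. The brain also deforms, so even a flat cut can be curved in the MRI. More iterations of a 2D warp can't fix that.

To check, take your worst slab, turn off the nonlinear step and scroll through the MRI. If different parts of the photo match at different levels, it's depth. I'd work through these in order:

1. Fit each slab's plane separately. Pick 6 to 10 well-spread landmarks, such as vessels, ventricle corners and sulcal fundi, fit a 3D rigid transform and reslice the MRI. Confirm which face was photographed, since the wrong one puts you a whole slab out.
2. Look for pieces that moved. If the error sits in a temporal lobe or the cerebellum, mask and register that piece separately, because a smooth warp handles gaps badly. The hemispheres can gape or close, and probably slide front to back during cutting. If one side or the midline is off, register twice, with a 3D mask for each hemisphere. Blend the transforms smoothly across the midline and check the callosum.
3. Check the photo geometry. Errors that grow towards the edges suggest scale, perspective or lens distortion, which you can correct with a grid photographed at the height of the cut face.
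4. Clean up what the metric sees. If the outlines match but the interior doesn't, mask out glare, background and any cortex visible below the cut face. Use the green channel and correct uneven brightness in both images.
5. Only then retune the warp. Run three or four resolution levels, and finish each fit by optimising in-plane and through-plane displacements together at about 32 control points. Leave room for 6 to 7 mm of through-plane movement, and check the Jacobian for folding.

If the MRI was acquired in vivo or in situ, errors around the ventricles may be real collapse, so register through a fixed-brain scan if you have one.

Judge each change on landmarks you didn't fit, with about 1 mm as a good result. For stubborn slabs, fall back on a manual thin-plate spline in BigWarp once the depth is right.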